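When does holding a variable constant bias a comparison? Consider light-activated catalysts tested in a solvent rich in DMSO. The mixture keeps a greasy iridium complex dissolved, but its competitor, deazaflavin, oxidises DMSO and consequently breaks down sooner. Deazaflavin looks much better in aqueous buffer.

Consider also walking stability, estimated from the rising part of a curve of stride divergence. That rise ends sooner for vertical force than for the position of pressure underfoot, so one fitting window cannot capture both. In each case, the constant fits one candidate better than another.

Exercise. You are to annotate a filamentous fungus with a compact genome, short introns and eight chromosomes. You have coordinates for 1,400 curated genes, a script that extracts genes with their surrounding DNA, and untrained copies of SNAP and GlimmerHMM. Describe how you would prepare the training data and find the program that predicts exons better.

Solution. Running the script once would impose a single choice on two different learners, and shortchange whichever prefers another value. That choice, like the solvent or the window, is easily overlooked: it is how much flanking DNA to include.

In protozoan work, on limited evidence, the customary 1,000 bases cost SNAP up to ten points of exon sensitivity and specificity against 250, while GlimmerHMM is unharmed. The reason is unknown and a fungus may differ, so suspect that SNAP would be undersold, and test it.

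Treat flank length as potentially equal in importance to gene number, and optimise it for each finder. Reserve one chromosome for the final test and other genes for tuning. Extract the remainder with 250, 500 and 1,000 bases per side, and train both programs on all three sets. Score within the tuning genes, requiring both exon boundaries to match. Keep each program's best export, check that the ranking survives resampling of the training genes, and score the test chromosome once.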